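Can a procedure look flawless and still miss much of its target? Microbiologists use a short acid treatment to break open bacteria for protein analysis. In Staphylococcus aureus it kills the cells and gives an ordinary protein yield, but far fewer protein fragments are identified than after grinding with beads. Possibly the sturdy wall is only partly breached.

The wider point is that a measurement can depend as much on a specimen's packaging as on its contents.

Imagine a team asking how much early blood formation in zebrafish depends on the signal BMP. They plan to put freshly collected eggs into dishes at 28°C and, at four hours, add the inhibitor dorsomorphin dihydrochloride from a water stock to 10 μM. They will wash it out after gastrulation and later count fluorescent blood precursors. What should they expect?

Once again, a chemical is being asked to work across a protective layer, and whatever that layer shields will be missing from the result. The inhibitor replaces the acid, and the egg's transparent coat, the chorion, replaces the wall. The resemblance is one of logic, since proteins must get out of bacteria while this drug must get in. The team may well see only a small change in precursors, and give BMP too little credit.

They should take the chorions off first. At this dose and stage, the salt moderately shifts uncoated embryos towards dorsal fates, but reportedly does much less to coated ones. The observation is unquantified, and blocked access is its probable, untested explanation.

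Fragile embryos need something gentler than beads. At about three hours, treated and control groups should go into the enzyme pronase, at 0.5 mg/mL, just until the first coats collapse. After three washes, they can rest submerged on agarose and receive the drug on schedule.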